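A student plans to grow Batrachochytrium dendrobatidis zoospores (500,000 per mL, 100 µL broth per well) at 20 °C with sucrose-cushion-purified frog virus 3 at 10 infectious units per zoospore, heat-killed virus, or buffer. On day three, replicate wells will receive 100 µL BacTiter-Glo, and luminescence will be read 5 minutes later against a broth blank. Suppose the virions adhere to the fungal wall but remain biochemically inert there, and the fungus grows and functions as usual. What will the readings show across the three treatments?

All three treatments should give essentially the same luminescence, well above the broth blank and differing only by ordinary well-to-well variation.

BacTiter-Glo releases ATP from cells and uses it to drive a luciferase reaction. Within the linear range, the light reflects the amount of living fungus multiplied by its ATP content per unit of biomass. Every well starts with 50,000 zoospores and spends three days in the same broth at 20 °C. Since growth is normal, each will contain about the same amount of fungus at the same stage of development.

An ATP assay can mislead when a treatment changes ATP production or consumption without changing biomass. For that to happen here, the virus would have to disturb fungal metabolism or break down ATP itself. The stated conditions exclude both, because the virions are biochemically inert and the fungus functions as usual. Virions also generate no ATP, and purification through sucrose removes most soluble ATP and enzymes from the cells used to grow them. Their mass is tiny beside that of the fungus, so adhering particles should not appreciably hinder lysis or block light.

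The live-virus and heat-killed-virus wells should therefore each read about 100% of the buffer control after blank subtraction. That correctly reports unchanged fungal growth, and the adhesion itself will leave no trace in the readings.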